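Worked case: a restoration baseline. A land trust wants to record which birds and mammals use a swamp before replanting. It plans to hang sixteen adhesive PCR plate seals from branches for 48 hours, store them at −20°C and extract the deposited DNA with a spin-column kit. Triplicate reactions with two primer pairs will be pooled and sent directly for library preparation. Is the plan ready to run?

Notice that the collecting surface is qualified for only the first of its jobs. It must hold particles, but it must then give them up in a form that the assay can read. A material that excels at retention can fail at this later stage, and nothing in the field will reveal it.

Plate seals fail in just this way. Their extracts give multiple PCR bands of different lengths across kits and primer pairs, for reasons unknown. Changing the lysis time, omitting swabbing and removing inhibitors do not cure it. What species such products would reveal is also unknown, so the trust would be staking an unrepeatable baseline on non-specific amplification.

The plan needs a different collector, chosen together with its kit. Extra stickiness does not buy more usable DNA: dry cotton gauze extracted with DNeasy Blood & Tissue can recover roughly double the taxa of the best paraffin gauze workflow. That margin is provisional, may partly reflect area and mounting, and largely disappears with other kits.

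Mount sterile 7.5 cm cotton squares on decontaminated steel rings. After exposure, lyse each whole for an hour without bead beating, and elute twice with 50 µL. Confirm clean bands of the expected size before ordering libraries.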